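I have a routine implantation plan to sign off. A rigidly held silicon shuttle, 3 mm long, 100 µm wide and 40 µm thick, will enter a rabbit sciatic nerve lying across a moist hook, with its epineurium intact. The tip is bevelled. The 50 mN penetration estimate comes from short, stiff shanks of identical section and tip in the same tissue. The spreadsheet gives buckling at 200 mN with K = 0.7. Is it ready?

The natural doubt is whether the force estimate reflects only easy punctures, but it comes from shanks stiff enough to record the hard ones too.

I'm less comfortable that the calculation counts on restraint that none of our hardware provides. A thin beam pushed against a convex, movable object may slide off its line or nudge the object aside. At worst, it behaves like a flagpole loaded from above, with roughly an eighth of the predicted strength.

Our nerve could turn on its hook, leaving the shuttle able to carry only 25 mN. The apparent fourfold reserve would become a twofold shortfall, and we could lose implants during surgery. Such margins do fail on dorsal root ganglia, probably for this reason. For sciatic nerve it remains a suspicion.

I'll return the plan with K = 2 as the starting requirement, because a bevel doesn't guarantee pinning. That calls for about 51 µm of thickness before updating the force or adding a margin. Alternatively, if depth permits, shortening to 1.5 mm gives about 100 mN with the present section. Before surgery, I want repeated insertions into fresh nerve on the same hook, with force and video. Comparing any buckling loads with the predictions for K = 0.7, 1 and 2 should show how much restraint we really get.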